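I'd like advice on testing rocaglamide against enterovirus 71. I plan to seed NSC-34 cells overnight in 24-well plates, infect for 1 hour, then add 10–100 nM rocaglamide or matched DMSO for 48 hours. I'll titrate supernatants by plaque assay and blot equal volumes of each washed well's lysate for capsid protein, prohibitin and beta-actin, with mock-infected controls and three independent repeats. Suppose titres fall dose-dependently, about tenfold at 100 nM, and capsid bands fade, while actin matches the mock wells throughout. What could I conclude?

A plaque titre measures infectious virus released by the whole well, and the capsid band measures viral protein in the cells that remain. Both would fall if rocaglamide simply removed host cells, a reasonable possibility with two days of exposure to a translation inhibitor. However, explaining a tenfold drop that way would require losing roughly 90% of the producing cells. Dead cells largely detach and wash away, and because equal lysate volumes are loaded, actin reports how much cell material remains in each well. Loading equal protein would have concealed such a loss, but here actin would fade along with capsid. An unsaturated actin blot might miss a modest loss, but hardly one of that size.

A subtler possibility is that the cells remain attached but make less protein. Rocaglamide inhibits eIF4A-dependent translation, and long-lived actin would respond slowly. A severe shutdown for 48 hours should nevertheless leave these dividing cells well behind the mock wells, which is not seen. Partial inhibition remains plausible, and enteroviral translation itself needs eIF4A, so this bears on how the drug works without negating the effect.

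Drug carried over in the supernatant could also suppress plaques in the assay cells. Yet even a hundredfold dilution leaves at most 1 nM, usually further diluted or removed at overlay, and carryover could not explain the fading capsid in the original lysates.

The supported conclusion is that rocaglamide dose-dependently inhibits enterovirus 71 production in NSC-34 cells, by about tenfold at 100 nM, and that gross cell loss does not account for it. Addition after infection, together with reduced intracellular capsid, points to a step after initial entry, such as translation or replication, possibly compounded by reduced spread. The data do not establish prohibitin as the target, even if its band changes, and quoting a selectivity index would require a separate viability curve.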